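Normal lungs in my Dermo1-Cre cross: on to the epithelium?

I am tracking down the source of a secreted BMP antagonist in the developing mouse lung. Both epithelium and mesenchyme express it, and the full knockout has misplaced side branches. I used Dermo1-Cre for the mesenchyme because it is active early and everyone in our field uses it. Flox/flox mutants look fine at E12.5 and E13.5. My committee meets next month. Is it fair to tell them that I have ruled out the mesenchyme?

Not yet. A popular, early driver can still work poorly on your allele, and partial deletion pushes the result toward normal. This is especially true of a secreted protein, which spared cells can share. Sometimes the phenotype appears only with a different driver for the same tissue, even one that starts later.

Here is the order I would follow.

First, find out what you actually deleted. Sort mesenchyme at the time those side branches form and run genomic qPCR for the floxed exon, normalized to an unaffected locus. A Cre reporter cannot substitute for this. The deleted fraction p is one minus the mutant-to-control ratio, and the share of null cells is at least max(0, 2p − 1) and at most p. Deleting three quarters of the alleles therefore leaves a quarter to a half of the cells functional.

Second, set up an independent mesenchymal driver, such as Tbx4-rtTA with tetO-Cre. Give doxycycline to driver-only controls as well. If deletion is incomplete, consider flox/null animals too.

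Third, let the full knockout guide your scoring. Identify the side branches it misplaces, then measure their angles and their spacing relative to the length of the parent airway.

Fourth, collect several stages and report what fraction of embryos is affected. Focus on branches that form after induction, since earlier ones may be spared.

Fifth, if the two crosses give different answers, compare how thoroughly and where each deletes. Other labs' experience is mixed, so test this directly without assuming that either line is better.

Finally, tell your committee: "I detected no branching defect in Dermo1-Cre;flox/flox lungs at E12.5 or E13.5. I have not verified deletion, so the mesenchyme may still need this gene."

Do test the epithelium, but a defect there would not clear the mesenchyme. Calling the mesenchymal source dispensable requires near-complete loss at the relevant time, ideally with two drivers agreeing.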